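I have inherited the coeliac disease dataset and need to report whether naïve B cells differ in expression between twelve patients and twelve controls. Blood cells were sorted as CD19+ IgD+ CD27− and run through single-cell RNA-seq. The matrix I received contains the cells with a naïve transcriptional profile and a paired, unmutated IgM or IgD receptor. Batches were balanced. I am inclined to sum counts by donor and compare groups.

I would hesitate if surface markers alone defined these cells, because hidden memory cells can vary with disease and survive repeat staining unnoticed. That seems commoner in computational CITE-seq gates than in fluorescence sorts, though labs report mixed results. Here, every retained cell already has an unmutated receptor and a naïve transcriptome, as I can confirm while loading the metadata. Identity is independently established, and further CD20, CD21 or CD24 gating would merely lose cells. I will sum counts per donor and run the ordinary differential expression analysis, including batch.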